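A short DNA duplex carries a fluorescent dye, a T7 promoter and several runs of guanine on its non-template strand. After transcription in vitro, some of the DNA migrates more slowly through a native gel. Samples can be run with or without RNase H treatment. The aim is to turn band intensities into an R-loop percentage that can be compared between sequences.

Each duplex carries one dye, so a band's share of lane fluorescence estimates its share of molecules. This requires direct excitation, because stains also report RNA and FRET varies with folding.

Transcription first produces a faster R-loop containing a DNA G-quadruplex (G4), then a slower one containing a DNA:RNA G4. Call their undigested lane fractions A and B.

Mild RNase H treatment typically clears B but leaves a lane fraction U in the faster band. Subtraction thus gives A + B − U, falling short by U. With single-nucleotide G4 loops, the faster species is both abundant and most resistant, making the error largest. Stronger digestion can erase U, so no universal correction exists. We therefore use the undigested lane alone:

**R-loop % = 100 × (A + B).**

Report A, B and transcription time, with resistance given separately as U/A. To obtain U, stop 20 µL of reaction with about 1 µM competitor promoter DNA, then add 2.5 U RNase H for 5 minutes at 25 °C.

The formula assumes that both bands are R-loops. Accordingly, exchanging GTP for 1 mM ITP plus 4 mM GMP should remove both, while 7-deaza-GTP plus GMP should remove only B. To locate RNA-free G4, cool DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. This marker should sit just above duplex and yield mainly A when transcribed. Bands matching the untranscribed marker or persisting with ITP need further evidence. These assignments are indirect, so resolve conflicts by testing for labelled RNA.

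The formula also assumes intact, polymerase-free complexes. Quench without heating in about 10 mM EDTA and 0.08% SDS, then separate beside untranscribed DNA on 10% native polyacrylamide at 4 °C for about an hour.

Laboratories obtain differing results on resistance, and B may sometimes survive too. Check your template and enzyme through time courses at 25 and 37 °C, including the marker.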